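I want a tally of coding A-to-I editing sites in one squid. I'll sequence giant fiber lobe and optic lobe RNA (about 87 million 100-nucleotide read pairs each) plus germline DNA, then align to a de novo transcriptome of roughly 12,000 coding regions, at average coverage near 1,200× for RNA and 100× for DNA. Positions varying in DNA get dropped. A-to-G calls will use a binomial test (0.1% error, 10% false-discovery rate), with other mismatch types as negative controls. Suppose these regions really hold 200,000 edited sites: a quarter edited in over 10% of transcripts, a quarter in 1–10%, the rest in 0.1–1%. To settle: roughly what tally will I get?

What we physically count is reads carrying G where the DNA has A. Inosine gives that signal, but so does error, and at 1,200× our model expects 1.2 erroneous reads per position. We are testing roughly five million adenosines, so with around 100,000 discoveries, a 10% false-discovery rate needs p below about 0.002. That means six G reads, or an observed editing level of 0.5%.

Now we can walk through the classes. A site edited at 10% gives 120 G reads and one at 1% gives twelve, so both pass. At 0.3% we expect only three or four, and at 0.1% about one. Even with perfectly even coverage, we would probably miss half or more of the 100,000 weakest sites.

Coverage will also be far from even, because abundant transcripts pull up the mean. A typical region may have only a few hundred reads, and at 300× we need about four Gs, or over 1% editing. As rough estimates, we then recover 45,000 to 50,000 strong sites, 35,000 to 45,000 intermediate ones and 10,000 to 25,000 weak ones. We must call against the DNA base, since heavily edited positions will appear as G in the assembly.

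What would we see with no editing? Errors and missed polymorphisms would produce comparatively few calls, spread across mismatch types, without an overwhelming A-to-G excess. DNA at 100× removes nearly all heterozygous sites, and false calls should make up about a tenth of our list at most. However, clean controls tell us nothing about the real sites we missed.

We should therefore expect roughly 100,000 calls, plausibly 90,000 to 130,000, or about half the true 200,000. The shortfall will lie mostly below 1% editing. We should report the tally as sites detectable at this depth, and subsampling the reads should show it still climbing.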